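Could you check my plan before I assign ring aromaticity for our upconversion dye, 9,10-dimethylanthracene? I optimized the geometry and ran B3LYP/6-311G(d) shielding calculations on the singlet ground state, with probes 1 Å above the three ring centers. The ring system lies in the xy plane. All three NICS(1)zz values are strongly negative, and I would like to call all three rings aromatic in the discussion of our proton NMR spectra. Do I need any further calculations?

You can go ahead with those labels. Extra work would be needed for the lowest triplet of a small acene, where unrestricted B3LYP can put NICS(1)zz roughly 10–30 ppm above full π-space CASSCF and make a nonaromatic ring look antiaromatic. Your calculation describes the closed-shell ground state, so that bias does not apply.

Confirm that you took NICS(1)zz as −σzz, tabulate the three values with the functional and basis, and report the rings as aromatic. Ground-state benzene, at about −27 ppm, will give your readers a sense of scale.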